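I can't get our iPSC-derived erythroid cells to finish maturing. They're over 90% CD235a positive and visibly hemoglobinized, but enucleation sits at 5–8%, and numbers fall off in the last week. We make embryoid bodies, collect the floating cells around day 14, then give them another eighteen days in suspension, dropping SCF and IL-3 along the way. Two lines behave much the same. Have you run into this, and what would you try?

Enucleation of 5 to 8% is common with iPSC cultures, and two similar lines point to the protocol. My best bet is that your day 14 cells are largely primitive, yolk sac-like progenitors, which enucleate poorly in vitro.

1. Check their identity by globin qPCR. Abundant epsilon and zeta suggest primitive cells, while mostly gamma suggests a later wave. If they're primitive, discard the early floaters and collect around days 18 to 24. Failing that, try CHIR99021 (3 µM) with SB431542 (6 µM) on roughly days 2 to 4 to favor definitive mesoderm.
2. The final medium may be inadequate. Try IMDM with 5 to 10% human plasma, heparin (3 U/mL), holo-transferrin (500 µg/mL), insulin (10 µg/mL) and EPO (3 U/mL), refreshed every two days at about 1 million cells/mL.
3. You may be harvesting too late, after fragile reticulocytes have lysed. Count absolute numbers of viable CD235a-positive, Hoechst-negative cells every two days through the last ten days.

Running cord blood erythroblasts alongside is the most useful control. If they exceed about 50%, work on the iPSC specification. If they also stall, fix the medium, including trying human plasma-like medium (HPLM) as the base with matched supplements. IMDM itself can limit enucleation in primary erythroblasts, though a benefit from HPLM is unproven for iPSC-derived cells.

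The fallback is finishing on OP9 or MS-5 stroma, which often helps. Reaching 20 to 30% would be a good result, so if you mainly need reticulocytes, use primary CD34 cells.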